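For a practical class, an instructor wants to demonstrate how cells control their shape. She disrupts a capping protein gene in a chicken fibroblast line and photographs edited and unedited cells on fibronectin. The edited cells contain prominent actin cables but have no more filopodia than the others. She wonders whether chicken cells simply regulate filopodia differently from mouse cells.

A filopodia count depends on how firmly a cell adheres as well as on its genes.

**Why is a species difference premature?** Fibronectin can hide this phenotype in mouse fibroblasts too, favoring stress fibers and focal adhesions. Her cables hint at that.

**What should she do?** She should seed both populations on uncoated glass, poly-L-lysine and fibronectin in equal serum, then compare the edited minus unedited counts across surfaces.

**What would indicate masking?** Extra growing filopodia would appear only where attachment is weak. Whether chicken cells behave this way needs testing.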